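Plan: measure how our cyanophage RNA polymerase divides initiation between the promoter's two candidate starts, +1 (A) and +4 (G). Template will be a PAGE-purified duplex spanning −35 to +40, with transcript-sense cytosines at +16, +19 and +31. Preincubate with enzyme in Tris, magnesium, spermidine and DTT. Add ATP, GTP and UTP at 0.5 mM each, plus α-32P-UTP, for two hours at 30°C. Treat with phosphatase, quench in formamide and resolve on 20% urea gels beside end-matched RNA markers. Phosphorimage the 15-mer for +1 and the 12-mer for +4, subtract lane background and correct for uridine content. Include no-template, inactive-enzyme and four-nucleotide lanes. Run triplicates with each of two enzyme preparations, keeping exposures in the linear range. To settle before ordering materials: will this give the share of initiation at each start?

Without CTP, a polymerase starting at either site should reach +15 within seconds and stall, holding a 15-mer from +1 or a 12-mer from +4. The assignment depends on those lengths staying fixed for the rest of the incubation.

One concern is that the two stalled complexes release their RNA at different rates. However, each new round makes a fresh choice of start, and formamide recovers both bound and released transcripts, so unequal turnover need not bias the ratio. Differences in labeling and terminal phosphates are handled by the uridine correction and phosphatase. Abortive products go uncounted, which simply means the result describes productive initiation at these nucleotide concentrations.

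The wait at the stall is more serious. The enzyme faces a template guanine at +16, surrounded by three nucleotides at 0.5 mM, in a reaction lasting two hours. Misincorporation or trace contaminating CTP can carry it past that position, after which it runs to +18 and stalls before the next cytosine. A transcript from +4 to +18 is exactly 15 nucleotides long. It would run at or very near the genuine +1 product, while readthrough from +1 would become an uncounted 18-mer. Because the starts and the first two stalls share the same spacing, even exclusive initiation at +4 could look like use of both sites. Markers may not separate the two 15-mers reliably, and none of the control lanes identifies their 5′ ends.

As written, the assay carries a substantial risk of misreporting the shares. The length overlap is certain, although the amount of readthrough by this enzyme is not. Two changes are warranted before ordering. Both follow from asking how much of the 15-mer actually begins with G. Left unchanged, the assay could give two sharp bands at the expected sizes, empty negative controls and close agreement between enzyme preparations. If every transcript began at +4 and a quarter read through, that convincing gel would be reported as roughly 25 percent initiation at a site never used. Reducing the leak would leave the band's identity unproven, whereas a γ-phosphate label stays only on the initiating nucleotide.

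First, run otherwise identical reactions with γ-32P-GTP as the only label, omitting phosphatase and keeping the inactive-enzyme control. Label in the 15-mer then marks readthrough from +4, and the ratio of 15-mer to 12-mer signal, r, measures it.

Second, use that ratio to correct the body-labeled lanes. If S is the uridine-corrected 12-mer signal, the +4 total is S(1 + r). Multiply rS by the number of uridines from +4 to +18 and subtract this from the raw 15-mer signal. Credit only the remainder and any 18-mer to +1, each corrected for its own uridines, and calculate the shares from those totals.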